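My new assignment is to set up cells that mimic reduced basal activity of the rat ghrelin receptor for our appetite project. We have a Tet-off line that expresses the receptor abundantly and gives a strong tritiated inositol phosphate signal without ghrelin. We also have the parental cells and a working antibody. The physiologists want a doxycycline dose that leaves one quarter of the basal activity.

Picking the dose that leaves a quarter of the band could leave most of the activity. A highly active Gq-coupled receptor can behave as though it has a large reserve with no ligand present. For US28, the planning rule is that a tenth of the protein gives about half the signal, and even undetectable amounts can signal strongly. That rule has a narrow basis, and my receptor may respond more proportionally, so I must choose the dose from measured signaling.

1. I will test zero and 1–1000 pg/ml doxycycline, adding doses wherever protein drops sharply, perhaps between 10 and 100 pg/ml.
2. I will blot and assay matched cultures. Several exposures and a lysate dilution series will give me the detection limit and the remaining protein fraction, R. This reflects total protein, which may differ from surface protein.
3. I will divide each well's inositol phosphate counts by its total incorporated label.
4. I will take background from receptor-negative parental cells. Fully repressed cells may leak enough receptor to signal, so using them could subtract real activity.
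5. I will calculate S = (treated − background)/(untreated − background) and plot it against R.
6. I will fit S = R(1 + K)/(R + K), where K is the relative expression giving half the plateau, and check the lowest points before interpolating.

Rearranging gives R = SK/(1 + K − S). If I provisionally borrow K = 0.1 from US28, a target of S = 0.25 requires R near 0.03. I may therefore need to remove about 97% of the protein, and my titration must reach beyond that.

Finally, I will confirm that a coupling-defective receptor gives only background, and run a lithium chloride time course to see whether substrate depletion flattens the top readings. Any condition meant to have no activity will use cells lacking the receptor gene.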